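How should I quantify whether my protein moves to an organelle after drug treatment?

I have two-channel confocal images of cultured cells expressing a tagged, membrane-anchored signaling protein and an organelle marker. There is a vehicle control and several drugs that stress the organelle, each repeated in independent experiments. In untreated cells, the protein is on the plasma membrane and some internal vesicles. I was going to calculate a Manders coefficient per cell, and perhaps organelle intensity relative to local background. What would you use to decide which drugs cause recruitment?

Those measurements could label a drug inactive even though it relocates your protein. Vesicle-borne proteins can gather beside an organelle without overlapping it, as Ral GTPases do at mitochondria after CCCP. If your background is a surrounding ring, those puncta enter the denominator and recruitment can even appear as loss.

Most importantly, draw intensity profiles across organelles under every treatment, since geometry can differ between drugs. If the peaks coincide, overlap is adequate. If any are offset, calculate a proximity index for all conditions:

1. Apply median and top-hat filters, then threshold both channels into binary masks.
2. Slide a square window over the image, counting organelle pixels (m), protein pixels (p) and pixels in either mask (u).
3. Score each window as min(m/p, p/m) × (m + p)/(2u), or zero if a channel is absent. Identical masks give 1, and equal, nonoverlapping areas give 0.5.
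4. Average the nonzero scores and compare means from independent experiments.

Choose the window on pilot controls, trying powers of two from 4 pixels to the cell's width. Small windows miss neighbors, and large ones only compare total areas. Fix the best-separating size before analyzing fresh data, because tuning on the final comparison inflates significance.

Vary the thresholds and check how many windows are dropped, since the index depends on mask areas. Organelle clustering can also raise it, so compare puncta-to-organelle distances with those of puncta randomly repositioned in the same region. Report no detectable relocalization only if proximity is also unchanged and the drug demonstrably worked.

Support for this index is thin, and it has not been benchmarked against direct distances, which may serve equally well. Check that the two agree in your controls. An increase shows accumulation nearby, but does not establish contact or membrane insertion.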